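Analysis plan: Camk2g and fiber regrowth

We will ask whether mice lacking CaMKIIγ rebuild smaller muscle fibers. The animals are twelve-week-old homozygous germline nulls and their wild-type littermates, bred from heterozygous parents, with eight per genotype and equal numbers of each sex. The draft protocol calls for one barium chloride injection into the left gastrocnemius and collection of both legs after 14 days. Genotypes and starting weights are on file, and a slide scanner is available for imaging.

These mice have carried the null allele since conception, so neither their satellite cells nor their fibers hold an earlier supply of CaMKIIγ. Matters differ when tamoxifen deletes the gene after birth. Quiescent cells can then keep the protein for months, and one round of injury and repair is used to deplete it before a second is measured. Here there is nothing to deplete, and the single injury stands.

1. We will reconfirm genotypes and code the animals so that injections, imaging and analysis are all done blind.
2. Both genotypes will receive the same injection volume, anesthesia and pain relief, in random order within each session.
3. On day 14 we will freeze both gastrocnemius muscles, cut sections at matching mid-belly levels, and stain for laminin and nuclei.
4. We will scan whole sections and measure every centrally nucleated fiber in the injured leg. Rules for excluding folds, oblique cuts and missed injections will be fixed beforehand.
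5. Each mouse will contribute one mean fiber area, because fibers from the same animal are not independent.
6. We will fit a linear model of that mean on genotype and sex, and report the genotype difference with its 95% confidence interval. We will also express it as 100 × (null mean − wild-type mean) / wild-type mean.
7. We will measure the uninjured right legs to see whether null fibers are smaller to begin with, and add that baseline to a secondary model.

Smaller regenerated fibers would show an effect of lifelong, body-wide loss of CaMKIIγ, without identifying the responsible cell type. If the groups are similar, we will state how large a deficit the interval still allows and note that other isoforms might compensate. Leftover CaMKIIγ would not explain that outcome, so it would give us no reason to injure the animals again.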